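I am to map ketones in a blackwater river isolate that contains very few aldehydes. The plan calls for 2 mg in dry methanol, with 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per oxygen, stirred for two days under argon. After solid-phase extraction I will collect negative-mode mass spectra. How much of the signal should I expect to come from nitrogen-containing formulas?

The obvious objection is that aldehydes also become amines, but this isolate has too few to matter.

What catches my attention is that a large excess is being trusted without any smaller amount beside it. Many processes improve with added drive only up to a point and then deteriorate. Yeast engineered to destroy a chosen protein on command can leave more of it behind when flooded with the receptor that triggers destruction. Possibly the spare receptors hold the protein and the disposal machinery separately, instead of joining them.

My reagents occupy the receptor's position, so I may get fewer amines by adding more, and then undercount ketones. The yeast explanation tells me nothing about this chemistry, where the cause is unknown.

What is known, though only from one river material, is that labelling is best at an intermediate dose. I should expect roughly an eighth of the signal to contain nitrogen at 50/10, against a quarter at 10/2. That is hardly better than starving the reaction at 2/0.4, and the spectra would look much alike.

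I will run all three doses with reagent-free controls, adding the hydride 30 minutes after the ammonium, and keep whichever maximises both nitrogen-containing signal and extracted nitrogen. If I need fuller conversion, I will extend that reaction to seven days, allowing for carbon recovery to slip from about three quarters to three fifths.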